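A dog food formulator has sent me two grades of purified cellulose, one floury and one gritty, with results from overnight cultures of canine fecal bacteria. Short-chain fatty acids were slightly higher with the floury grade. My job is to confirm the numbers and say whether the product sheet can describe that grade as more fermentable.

"More fermentable" claims that the bacteria ate more cellulose, and repeating the assay cannot show that. Inedible particles can themselves nudge acid production upward, the finest most, even in day-old cultures given 5% glucose. A slight advantage could come from that. Reports conflict, so I'll test it with dogs.

Alongside 20 mg of cellulose in 2 mL of minimal medium with 0.05% glucose, I need washed beads matching both grades, at several masses from 0 to 500 mg. Crucially, that whole series needs sugar, or hunger will conceal any response. I'll use 5% glucose and a level approximating the cellulose yield.

Overnight cultures from five dogs will each seed every condition at 1%, for 24 anaerobic hours at 37°C. I'll model total acid on bead size and mass, with dog as a random effect, and check for alkali leaching using pH and a second material.

If beads of comparable surface area reproduce much of the gap, I can't support the wording from these data, though that comparison is only rough.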